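A red pellet in a bacterial culture containing Congo red is usually credited to polysaccharide binding the dye. Yet the antibiotic gentamicin can also precipitate it, probably by charge pairing, so dye lost from the liquid can exaggerate polysaccharide production.

Glycolytic capacity is likewise inferred from how quickly drug-treated cells acidify their medium. Some signal remains without any sugar, probably from overestimated acidification or an unidentified acid. Both assays name a total after one process, although others feed it and an ordinary blank misses them.

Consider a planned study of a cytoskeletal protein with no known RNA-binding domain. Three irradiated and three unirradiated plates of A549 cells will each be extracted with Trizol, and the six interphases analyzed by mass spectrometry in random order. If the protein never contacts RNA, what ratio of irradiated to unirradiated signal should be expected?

Interphase intensity is the total here, and free protein is the counterpart of precipitated dye or unexplained acid. A ratio of one requires equal recovery of free protein in all tubes. It is a property of this extraction, however, that crosslinked complexes increase that recovery. The ratio can therefore be well above one, in every replicate, without any binding.

Gentamicin can be left out, but free protein comes from the cells themselves, so the control must share the sample's extraction. Label the populations by SILAC, irradiate one, and pool equal amounts before extracting. A nonbinder should now give a ratio near one. For any protein still enriched, immunoblot equal aliquots with and without RNase, before protease digestion. Accept binding only when removing the RNA increases the band at the protein's normal mass.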